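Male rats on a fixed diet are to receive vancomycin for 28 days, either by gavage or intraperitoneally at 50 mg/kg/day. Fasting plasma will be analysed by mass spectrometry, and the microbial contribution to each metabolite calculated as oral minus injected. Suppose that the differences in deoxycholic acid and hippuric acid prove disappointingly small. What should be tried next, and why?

Model answer: The zero point here is itself a substantial treatment. Whenever a reference moves the outcome in the same direction as the test, their shared effect vanishes from the comparison. Psychologists meet this when a supposedly neutral nature video makes viewers feel detached, so that a procedure for inducing detachment looks weak beside it.

The injected rats correspond to those viewers. Although vancomycin is cleared mainly by the kidneys, repeated intraperitoneal dosing lowers secondary bile acids and hippuric acid, possibly because some enters the gut in bile. A small difference could therefore conceal two large falls.

The next experiment should give each route its own vehicle control, with sampling on days 7, 14 and 28. Measure faecal drug and community composition in both arms. Include taurine-conjugated primary bile acids, whose rise indicates gut exposure more selectively than falling hippuric acid, although its absence excludes nothing. If the injected profile resembles the oral one and several secondary bile acids fall repeatedly, abandon the subtraction.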